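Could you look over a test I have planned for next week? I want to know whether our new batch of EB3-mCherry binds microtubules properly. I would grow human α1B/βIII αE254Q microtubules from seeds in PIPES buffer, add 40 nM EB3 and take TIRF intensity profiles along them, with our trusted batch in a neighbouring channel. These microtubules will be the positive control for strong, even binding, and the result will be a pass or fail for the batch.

Pure αE254Q suits this test, so go ahead. It causes trouble when it is meant to reproduce normal assembly, because it grows and nucleates faster than wild type and curves more with EB3. That kind of work calls for 20% αE254Q mixed with 80% αE254N. Your microtubules only have to provide a stable lattice that EB3 binds tightly and uniformly, which αE254Q does by itself.

Grow them with 1 mM GTP in both channels, and add each EB3 batch at 40 nM in the same buffer. Keep the incubation time, laser power, illumination angle and exposure the same. Trace the mutant lattice, leaving out the seeds and any crossings, and subtract the nearby background. Some filaments will be curved, which is expected and is no reason to reject the EB3, so just follow the curve with your line.

Compare both the mean intensity and its evenness. Pass the new batch if it gives a bright, continuous coat comparable to the trusted one. If only the new batch is dim or patchy, fail it and check its concentration and integrity.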